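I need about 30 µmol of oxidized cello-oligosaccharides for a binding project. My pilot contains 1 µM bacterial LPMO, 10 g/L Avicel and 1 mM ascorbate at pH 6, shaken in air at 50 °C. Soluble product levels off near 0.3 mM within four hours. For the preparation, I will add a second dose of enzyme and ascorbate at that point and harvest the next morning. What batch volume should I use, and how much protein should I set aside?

Settle the second dose before sizing the batch. At about one ascorbate per cleavage, your plateau leaves room for unused reductant. The enzyme may have died first, and another 1 mM ascorbate can lower the replacement's yield, probably through peroxide damage.

This varies between enzymes, so split a stalled pilot into portions receiving 1 µM fresh copper-loaded LPMO, LPMO plus ascorbate, or nothing. Measure after 20 hours, and keep the ascorbate only if it helps. Divide 30 µmol by the best concentration in mM and your fractional purification recovery to get milliliters. Reserve 2 nmol of enzyme per milliliter.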